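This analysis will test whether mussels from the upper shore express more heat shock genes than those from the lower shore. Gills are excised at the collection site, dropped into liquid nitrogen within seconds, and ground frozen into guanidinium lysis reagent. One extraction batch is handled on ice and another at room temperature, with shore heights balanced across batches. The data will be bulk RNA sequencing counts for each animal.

Stress transcripts can arise during preparation when living cells are digested out of tissue, even on ice. Separating those from native expression calls for 4-thiouridine labeling during digestion and an intact labeled control. These gills, however, are frozen at once and thaw only in denaturant, so they cannot transcribe at either extraction temperature.

We will therefore run a standard differential expression analysis. We will check RNA integrity, normalize for library size, and fit a negative binomial model with shore height and batch. Heat shock differences passing a 5% false discovery rate will be interpreted as present at collection.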